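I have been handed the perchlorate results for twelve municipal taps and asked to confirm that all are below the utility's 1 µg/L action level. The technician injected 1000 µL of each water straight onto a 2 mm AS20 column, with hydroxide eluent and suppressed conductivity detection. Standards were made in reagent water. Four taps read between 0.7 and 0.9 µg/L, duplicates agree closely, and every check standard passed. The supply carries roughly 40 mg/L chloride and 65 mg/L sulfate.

I can't sign this yet. With so large an injection, even ordinary tap-water anions make a huge peak, and perchlorate is distorted on its tail. Near 1 µg/L it may read 30–50% low, and the loss grows with larger volumes and lower concentrations. Duplicates share the error and the check standards lack the salts, so neither reassures me. Switching to peak height won't rescue it.

What I need most is recovery at the action level. I'll measure the major anions, find a similar perchlorate-free water, and spike it at 1 and 5 µg/L. Then I'll inject 500, 700 and 1000 µL and divide each response by that of an equal reagent-water standard. I want a volume that gives 85–115% with enough sensitivity. The low spike decides, since high spikes or standard additions can understate the loss. Laboratories differ on this effect, so I have to see whether our system shows it.

If recovery stays poor, there is too little perchlorate here to dilute. I'll use barium/silver/hydrogen-form cartridges to remove sulfate, chloride and carbonate. I'll rinse with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. The barium resin needs calcium and I don't know our level, so I'll add calcium chloride. Resolution from neighbouring peaks must reach 1.3.

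Blanks and low spikes go through the cartridges too. Cleanup can still leave a small loss, and I shouldn't claim a reporting limit below about 1.5 µg/L without validating it here. Borderline taps will need matrix-matched calibration or mass spectrometry.

Meanwhile, my estimate is the reading divided by recovery at a comparable matrix, volume and level. If I provisionally assume 60%, then 0.7 becomes about 1.2 µg/L. I'll report those four taps as probable exceedances awaiting confirmation, and recheck the other eight once I have our own recovery.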